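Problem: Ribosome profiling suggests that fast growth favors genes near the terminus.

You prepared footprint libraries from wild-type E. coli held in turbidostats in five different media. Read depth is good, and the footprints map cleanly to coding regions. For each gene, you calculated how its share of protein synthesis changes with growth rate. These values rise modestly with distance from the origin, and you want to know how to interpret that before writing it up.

The likely cause is reliance on one series. As with mass spectrometry, slopes from a single profiling experiment reflect its own errors and conditions. Their signs are often unreliable, and even the overall trend can reverse. Deeper sequencing of the same libraries will not remove those influences, so bring in independent experiments.

1. Assemble every wild-type, steady-state dataset whose fastest growth rate is at least twice its slowest, from batch or continuous culture. Combine profiling with proteomics if synthesis is an acceptable stand-in for abundance. Seek dozens of conditions.
2. Use one reference genome and convert everything to copy fractions. Divide footprint counts by coding length and protein mass fractions by molecular weight, then scale each sample to sum to one.
3. In each dataset, drop genes seen in fewer than half the conditions. Add a pseudocount near the smallest detected fraction, and compare with treating zeros as missing.
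4. Regress ln(fraction) on growth rate μ separately for each dataset, with at least three conditions, saving slope k and standard error SE. A joint line would confuse platform offsets with growth effects. With 0.619μ as the predictor (μ per hour), gene dosage alone predicts k = 0.5 − x, where x is 0 at the origin and 1 at the terminus.
5. Give each gene present in most datasets the value Σ(k/SE²)/Σ(1/SE²). Confirm that chance tiny errors in a small dataset are not controlling it.
6. Report how often signs agree and what each dataset shows alone.
7. Sample conditions at random, about 100 times at each of several sizes, repeat the fitting and weighting, and plot the correlation with position against size. Continued strengthening at the end suggests that you still underestimate it.

These cutoffs and weights are working defaults, so vary them. The result averages over environments, and your own series could still differ through real regulation.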